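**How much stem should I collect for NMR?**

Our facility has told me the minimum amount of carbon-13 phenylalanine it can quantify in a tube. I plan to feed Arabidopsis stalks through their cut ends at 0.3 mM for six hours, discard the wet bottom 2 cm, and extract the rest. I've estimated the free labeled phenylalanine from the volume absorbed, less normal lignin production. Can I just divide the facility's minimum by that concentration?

That could leave you a hundredfold short. The piece you discard is lignifying and apparently intercepts the label, leaving free concentrations some 20–30 times lower above it, although native phenylalanine is evenly distributed. Feeding also seems to push consumption beyond normal, which undermines your subtraction.

Rinse and assay those bottom pieces, then divide their labeled concentration by 30. Divide the facility's minimum by that figure to get the tissue mass, allowing extra for extraction losses. The ratio has limited support, so check consecutive 2 cm segments before growing the full batch.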